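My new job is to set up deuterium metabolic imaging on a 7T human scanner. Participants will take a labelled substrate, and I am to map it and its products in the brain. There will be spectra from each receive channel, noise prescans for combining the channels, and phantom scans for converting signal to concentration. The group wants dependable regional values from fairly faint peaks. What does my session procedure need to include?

With so little signal, I should remove avoidable noise first, and the room lighting is a candidate. It can add receive noise near 46 MHz, and shutting it off at the main breaker brings that noise down. My instinct would be to flick the normal switch, but that probably leaves a remainder. Power supplies might stay live, or other equipment might share the circuit. Neither explanation is established, and the breaker would help in either case.

I will start by asking facilities which breaker it is, perhaps one in the technical room, and what else it feeds. I need their permission, plus assurance that ventilation, oxygen monitoring, emergency lighting and the intercom all stay available.

On scan days, I will tell the participant it will be dark, close the RF door and turn off the breaker, whether or not the lamps are lit. Then I will make sure I can still monitor them. It stays off for everything, noise prescans included, and goes back on before I bring them out.

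Phantoms get the same treatment, to be safe. The concentration calculation assumes that their noise covariance resembles the participant's.

Could I get away with the switch? Possibly, as the effect is known from only one room and head coil, and its cost to metabolite measurements is unsettled. To find out, I would load a phantom, run the usual equipment, shut the door, fix gain and bandwidth, and record deuterium noise with no transmission. I would cycle three times through lights on, lights off and breaker off, comparing standard deviations and spectra channel by channel.

If the breaker beats the switch by more than the repeats vary, I keep it. If they match and show no interference, the switch will do. Interference throughout sends me to other equipment and the shielding. None of these outcomes identifies a mechanism.

Until the switch passes, my procedure will say breaker off.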